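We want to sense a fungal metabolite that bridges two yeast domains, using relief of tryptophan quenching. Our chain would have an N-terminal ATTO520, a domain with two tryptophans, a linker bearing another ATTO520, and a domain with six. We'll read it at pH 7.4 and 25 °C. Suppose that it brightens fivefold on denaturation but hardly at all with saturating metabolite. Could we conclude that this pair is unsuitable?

You would be judging the components from one arrangement of them, using a control that undoes more than binding does. Unfolding reveals roughly all the quenching present. A ligand may reverse very little of it, and how little can depend on where the quenchers were placed.

Your fivefold figure could include the dyes quenching each other with or without metabolite. This possibly explains why a linker dye lowers the response of rapamycin sensors. Meanwhile, your six-tryptophan domain is remote from the terminal dye, although tryptophan must make close contact to quench. I suspect both choices would reduce your response, so you could discard a workable pair.

Before deciding, build a version with only the N-terminal dye, followed by about eight flexible residues and then the six-tryptophan domain. Although some antibody sensors gain from a second label, its quenching is useful only if binding frees it. For both versions, divide the fluorescence gained with metabolite by that gained in 7 M guanidine hydrochloride with 100 mM DTT, at equal sensor concentrations. If layout is the trouble, the single-dye version should release a larger fraction and brighten more with metabolite.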